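A hasty reader of biofilm images might decide that a mutant bacterium builds biofilm perfectly well. Yet in cultures where viruses are bursting cells, strains with no biofilm matrix can still form large clumps. Software adds these to the score, and a matrix stain is needed to confirm what is there.

The same reader might admire a grapevine's pollen. Some varieties, though, bear stained droplets, probably cytoplasm forced out of the grains, which are tallied as viable grains themselves. Each mistake comes from naming an object by its profile, when two different things can share that profile.

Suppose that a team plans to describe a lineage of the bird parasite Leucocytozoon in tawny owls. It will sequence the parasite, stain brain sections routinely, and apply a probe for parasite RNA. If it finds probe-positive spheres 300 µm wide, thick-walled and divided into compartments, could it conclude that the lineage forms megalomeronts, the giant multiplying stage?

Only the profile of those spheres speaks to their stage, and that leaves room for a double. The counterpart of the clumps and droplets is a blood vessel crammed with meronts, the ordinary multiplying stage, each usually under 50 µm. The vessel supplies a convincing capsule, and the probe lights up either stage. The team could credit the lineage with a form that it has never been shown to make. Evidence for such clusters is thin, but sufficient to make them worth excluding.

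Size filters, useful for bacteria and pollen, cannot settle this. The team should test whether the capsule is a vessel wall, by staining an adjacent section for smooth muscle actin and seeking a cell lining, enclosed red blood cells and branches. Agreement between stain and anatomy supports a meront cluster. To claim a megalomeront, it should search further sections for one enlarged host cell with a giant nucleus. Failing both, it should report the stage as undetermined.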